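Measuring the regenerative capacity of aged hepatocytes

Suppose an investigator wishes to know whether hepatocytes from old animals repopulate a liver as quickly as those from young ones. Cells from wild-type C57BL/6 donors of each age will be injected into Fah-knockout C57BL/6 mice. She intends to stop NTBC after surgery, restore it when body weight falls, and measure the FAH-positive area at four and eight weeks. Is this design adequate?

Repopulation measurements come from competition between two kinds of cell. Without NTBC, Fah-deficient hepatocytes accumulate harmful tyrosine metabolites and are injured, while donor cells carrying the enzyme divide and replace them. The stained area records that growth, as long as the host survives the selection.

Survival is a serious obstacle when human hepatocytes are placed in Fah/Rag2/IL2rg-knockout rats. Most of those animals die within five months of withdrawal with weight-triggered rescue, and a purely descriptive observation in moribund rats suggests that weight is a poor guide to their liver injury. They are better managed with retrorsine and a fixed alternation of low and high NTBC doses.

Here, however, the hosts are mice and the grafts are syngeneic. Withdrawal guided by weight is well established for this pairing. The donor cells expand rapidly and restore liver function, and nearly all recipients survive. The standard procedure applies:

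1. Keep recipients on maintenance NTBC until surgery, and assign them randomly to donor groups, balancing sex and age.
2. Isolate hepatocytes from several donors of each age, and measure viability so that a poor preparation is not mistaken for an effect of aging.
3. Inject the same number of viable cells into each recipient's spleen, with anesthesia and analgesia.
4. Withdraw NTBC, then weigh and inspect the mice regularly.
5. Restore the drug if a mouse reaches the approved weight-loss limit or looks unwell, and withdraw it again after recovery. Record the days on treatment, because selection eases during them.
6. At each time point, stain sections from several lobes for FAH and score the positive fraction blind to donor age.
7. Compare the ages with the donor as the unit of replication. Give particular attention to four weeks, since both groups may be nearing a plateau by eight.

The investigator should carry out the experiment with ordinary withdrawal, as she intends.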